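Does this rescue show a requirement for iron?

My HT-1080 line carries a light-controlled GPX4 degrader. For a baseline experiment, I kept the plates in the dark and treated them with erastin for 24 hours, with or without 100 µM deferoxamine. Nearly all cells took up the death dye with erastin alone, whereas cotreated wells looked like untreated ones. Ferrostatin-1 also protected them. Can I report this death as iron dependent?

Best answer: Yes, the ordinary interpretation applies. Deferoxamine becomes misleading chiefly when ferroptosis is set off abruptly, as when light strips GPX4 from selected cells. Its slow entry can then leave those cells unprotected while their neighbors survive, and a permeable chelator such as 2,2′-bipyridyl is needed to test them.

Your plates stayed dark, so the trigger was erastin. That drug depletes glutathione gradually, and deferoxamine often blocks this slower form of ferroptosis. You also have essentially complete protection, leaving no unrescued population to explain.

Go ahead and calculate percent death per well for vehicle, erastin, deferoxamine alone and the combination. Compare these across independent experiments, and show the ferrostatin-1 result beside them as support for ferroptosis. Chelator results are not uniform across labs, so check that your rescue repeats, and inspect total cell counts to make sure detached cells are not being missed.

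You can then write that erastin-induced death was iron dependent under these conditions. Keep that statement to erastin, since light-triggered death would need its own test.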